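When something disappears from a surface, has it been destroyed or merely released? Enzymes bound to zeolite particles and only mildly crosslinked withstand ordinary washing, yet escape into a releasing solution. The particles lose activity, but assaying the liquid reveals working enzyme. In general, surviving one treatment does not show that an attachment will survive the next, and an end measurement alone cannot distinguish release from destruction.

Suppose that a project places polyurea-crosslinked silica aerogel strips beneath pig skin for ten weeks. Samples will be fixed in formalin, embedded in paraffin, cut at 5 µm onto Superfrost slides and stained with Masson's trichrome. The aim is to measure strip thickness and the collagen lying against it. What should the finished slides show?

The strip is bound to the slide as the enzyme is to its particle, and the staining solutions may release it despite uneventful cutting. Suspect a strip-shaped gap bordered by tissue, which could be misread as degradation. Searching the baths for lost slices is impractical, so compare the slide before and after instead.

With H&E, this aerogel readily detaches early in staining from Superfrost, silane and poly-L-lysine slides, while egg albumin-coated glass retains it through coverslipping. Support for this is limited, and does not extend to trichrome on pig skin, so proceed as follows.

1. Record each strip's size and condition at retrieval.
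2. Mount trial sections and unimplanted aerogel on egg albumin-coated glass.
3. Inspect before dewaxing, stain one set with H&E and another with trichrome, and inspect after coverslipping.
4. Proceed with trichrome only if the strip stays in place, and record any gap as not assessable.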